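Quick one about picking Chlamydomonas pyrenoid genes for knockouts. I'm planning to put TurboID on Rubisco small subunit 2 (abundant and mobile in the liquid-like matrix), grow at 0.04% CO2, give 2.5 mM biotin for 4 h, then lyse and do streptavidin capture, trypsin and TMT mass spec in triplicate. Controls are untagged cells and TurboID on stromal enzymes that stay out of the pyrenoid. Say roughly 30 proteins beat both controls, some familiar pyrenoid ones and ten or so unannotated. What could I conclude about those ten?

TurboID releases a short-lived activated biotin that tags lysines within roughly 10 nm, so proteins get labelled by spending time near the bait, whether or not they bind it. At 0.04% CO2, most Rubisco is in the pyrenoid. Your untagged cells account for naturally biotinylated and bead-sticking proteins, while the stromal baits account for what the remaining Rubisco meets outside.

Could the list just be Rubisco's own binding partners? That would require the bait to sample only a small, fixed neighbourhood. But Rubisco fills the matrix, with gaps between neighbours smaller than the labelling radius, and it mixes in seconds to minutes while you label for four hours. Almost any matrix protein with exposed lysines will come within reach many times. Direct binders may label somewhat more strongly, but they are pyrenoid proteins you would want on a knockout list anyway.

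So you can conclude that those ten are strong candidates for new pyrenoid proteins, located in the matrix or on surfaces facing it, such as the tubules or the inner side of the starch sheath. Recovering familiar components through the same filters supports that reading. Enrichment tells you where they probably are, and the knockouts will tell you whether the pyrenoid needs them.

I'd take all ten forward, ranked by enrichment over the stromal baits and consistency across the triplicates, with extra weight for a predicted chloroplast transit peptide or induction at low CO2. Confirm the locations of your favourites with fluorescent tags while you make the mutants. Then compare photoautotrophic growth in air and at about 3% CO2, and look at pyrenoid number and shape. A mutant that struggles in air, recovers at high CO2 and is rescued by restoring the gene would identify a contributor to the CO2-concentrating mechanism.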